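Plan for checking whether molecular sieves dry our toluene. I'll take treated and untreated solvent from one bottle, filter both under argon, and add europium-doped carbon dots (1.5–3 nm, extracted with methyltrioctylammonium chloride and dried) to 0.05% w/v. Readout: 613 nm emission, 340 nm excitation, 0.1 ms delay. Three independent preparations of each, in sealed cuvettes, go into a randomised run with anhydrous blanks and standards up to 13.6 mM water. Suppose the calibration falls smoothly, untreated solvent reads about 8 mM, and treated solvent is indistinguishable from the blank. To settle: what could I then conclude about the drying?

The obvious reading is that the sieves dried the toluene. Water quenches europium emission, so a return to blank intensity means that water fell from about 8 mM (roughly 170 ppm by mass) to below the detection limit.

Could the dots settling, aggregating or bleaching imitate this? Drift would have to leave all three treated preparations bright while dimming all three untreated ones. They share the same dots and starting solvent, and their order is randomised among the blanks and standards. Drift large enough to mimic 8 mM, over half the calibration range, would scatter the replicates and spoil the smooth curve. Dots this small also do not settle appreciably while dispersed. Drift is not a credible explanation for this pattern.

The drying conclusion holds. I would report treated solvent as below the detection limit, calculated as about three blank standard deviations divided by the initial slope's magnitude. The sieves removed at least 8 mM minus that limit, leaving toluene as dry as the anhydrous reference within this assay's resolution.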